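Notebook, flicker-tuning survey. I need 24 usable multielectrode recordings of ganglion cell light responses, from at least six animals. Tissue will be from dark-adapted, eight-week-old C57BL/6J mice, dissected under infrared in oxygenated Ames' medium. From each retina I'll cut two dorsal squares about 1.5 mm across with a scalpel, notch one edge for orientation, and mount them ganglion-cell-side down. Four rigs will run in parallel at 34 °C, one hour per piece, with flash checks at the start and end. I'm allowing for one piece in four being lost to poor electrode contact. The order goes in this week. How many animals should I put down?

Each mouse gives me two retinas and so four pieces, of which I expect three to be usable. That makes eight animals for 24 recordings on average, already above my minimum of six. Before ordering, I should see whether anything undermines that yield.

Can I really get two squares from the dorsal half? A flattened adult retina is a little over 4 mm across, with roughly 7 or 8 square millimetres on the dorsal side, and my two squares need 4.5. It is snug, but one on either side of the vertical meridian is workable. Cutting severs ganglion cell axons, as any isolated preparation does, while leaving the local circuitry in the middle of each piece intact. Staying dorsal also keeps me mostly in M-opsin territory, which limits variation from the cone opsin gradient.

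Will the tissue deteriorate while waiting? With one rig, the last piece would sit for three hours, but four rigs take one animal's pieces together. An hour at 34 °C in oxygenated Ames' is ordinary, and the closing flash check will expose rundown. Nor do I see a reason to expect blind animals, since C57BL/6J carries neither rd1 nor rd8, eight weeks is mature, and infrared dissection preserves dark adaptation. None of this justifies a higher loss allowance.

What remains is chance. Eight mice provide 32 attempts, and at three successes in four I would reach 24 only about 60% of the time. Nine provide 36 attempts, with 27 expected successes and about a 90% chance of enough. Those figures treat failures as independent, so they are somewhat optimistic if a poor dissection spoils several pieces together. Even so, a shortfall would only mean ordering another mouse. Any 24 usable pieces must also come from at least six animals, since none supplies more than four.

I'll put down nine, eight for the expected yield and one spare, and keep the protocol as written. I'm fairly confident that will cover it.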